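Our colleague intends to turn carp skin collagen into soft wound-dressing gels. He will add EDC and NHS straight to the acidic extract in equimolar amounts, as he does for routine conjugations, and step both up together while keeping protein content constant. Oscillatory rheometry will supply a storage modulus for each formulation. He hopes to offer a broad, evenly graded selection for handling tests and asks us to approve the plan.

Each modulus in such a series comes from a network that chemical crosslinks build out of dissolved collagen, and it reflects the balance of the reagents as well as their dose. For tilapia skin collagen, NHS:EDC ratios of 0.5 and 1 give a tighter, more uneven set of stiffnesses than 0.1, possibly through a change in how that network develops. The conjugation recipe therefore puts his broad selection at risk.

We recommend beginning at 0.1, with final EDC levels of 22, 50 and 100 mM. These give around 150 to 1,500 Pa in 0.3 wt% tilapia collagen, and three gels per level will show whether carp is comparable.

He should blend the extract with EDC, NHS and NaCl in water, all ice-cold, omitting neutralizing buffer. Overnight setting at 25 °C is followed by six PBS washes lasting 40 minutes apiece. Rheometry at 37 °C after 24 hours should show storage above loss modulus. An inadequate span would call for retesting ratio and protein content. We approve this pilot in place of the equimolar series.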